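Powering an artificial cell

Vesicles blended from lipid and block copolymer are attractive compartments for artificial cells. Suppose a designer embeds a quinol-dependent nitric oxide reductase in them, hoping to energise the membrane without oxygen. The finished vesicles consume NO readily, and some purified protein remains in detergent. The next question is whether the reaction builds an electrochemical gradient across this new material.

Most people would first add valinomycin, follow it with CCCP, and blame leaky membranes if the rate failed to rise. Yet valinomycin can slow the reductase itself. Losing roughly a third of the activity would erase a 50% stimulation, and CCCP cannot restore it while valinomycin is present. How widely this inhibition occurs is uncertain.

Begin, therefore, with the protein in detergent, where there is no gradient to release. Using the intended donor and doses, divide the rate with each ionophore, and with the mixture, by the rate with solvent. Select a protonophore giving a value near 1 and apply it alone to fresh vesicles. About 10 µM CCCP is a reasonable starting point.

Record treated and untreated samples until the NO is gone. Calculate uncoupled rate / coupled rate at one shared concentration, typically 5–10 µM NO. Initial slopes above roughly 20 µM can understate this ratio, because excess substrate may chiefly inhibit uncoupled turnover.

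Confirm any stimulation with a second donor system. If none appears, measure membrane potential directly before rejecting the material.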